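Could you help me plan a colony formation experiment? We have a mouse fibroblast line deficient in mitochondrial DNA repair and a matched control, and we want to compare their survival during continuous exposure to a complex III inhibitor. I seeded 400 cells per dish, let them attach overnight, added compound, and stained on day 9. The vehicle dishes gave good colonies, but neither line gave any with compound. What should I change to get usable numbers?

Most people would shorten the treatment or cut the dose. However, a pulse measures recovery after removal, and your present dose may yet distinguish the lines. Cells with inhibited respiration can stay alive while dividing too slowly to reach colony size in nine days. I would lengthen the incubation first.

Seed and allow attachment as before, with extra dishes for observation. Keep the compound present throughout, including in any medium changes. Around days 7 and 9, search the extras for small groups of healthy cells, then follow them until they meet your usual colony criterion. I know of no established endpoint for your lines, so let that observation set it.

Fix vehicle dishes on day 9, before colonies merge, along with one treated set to detect fast growth. Fix the remaining treated dishes for both lines together on the later date. With equal seeding, each line's percent survival is 100 × treated colonies / vehicle colonies. Report both dates. Delayed colonies suggest tolerance, but cannot distinguish steady slow division from a pause followed by regrowth.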